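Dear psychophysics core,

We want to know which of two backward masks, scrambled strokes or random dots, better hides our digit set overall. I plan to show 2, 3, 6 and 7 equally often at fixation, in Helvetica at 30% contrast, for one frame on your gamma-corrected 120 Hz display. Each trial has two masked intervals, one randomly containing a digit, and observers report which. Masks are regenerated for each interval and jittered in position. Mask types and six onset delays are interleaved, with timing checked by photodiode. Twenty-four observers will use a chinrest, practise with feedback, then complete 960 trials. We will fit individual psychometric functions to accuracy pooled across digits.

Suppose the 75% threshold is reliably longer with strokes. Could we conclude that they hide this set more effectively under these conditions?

Picture one trial from the observer's chair. We fixate, a faint digit appears for nominally eight milliseconds in one interval, and a mask follows in both. Our job is to pick the interval that held something extra. We could succeed by noticing a fragment or flicker without recognising the digit, so this measures detection. That is a reasonable and demanding meaning of hiding, and it matches the question asked.

Scrambled strokes might look like bits of digits and tempt us towards the empty interval. But both intervals contain freshly generated masks, so this cannot systematically point to the wrong answer. It simply makes target and mask harder to separate, which is part of effective masking. Regeneration and jitter also stop us learning a fixed pattern and spotting departures from it. As the session continues, we will adapt, improve and tire, but interleaving spreads those changes across both masks, while practice absorbs the steepest learning.

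The masks may differ in contrast energy or spatial frequency content. That would matter if we claimed that resemblance to digits caused the advantage, but we are only comparing these masks as built. Similarly, a 7 may be hidden differently from a 6, and pooling could flatten the psychometric function. Because the digits appear equally often and the question concerns the set overall, pooled accuracy is the quantity we want.

Finally, delays come in steps of about 8.3 milliseconds, which sounds coarse. However, 960 trials give each observer 80 per mask and delay, enough to interpolate a threshold when the delays span the rise in accuracy. The photodiode confirms what reached the screen. A longer threshold then means the digit needs more uninterrupted time to escape that mask.

I would run this as planned. Given a reliably longer 75% threshold, I am confident we could conclude that strokes hide this set from detection more effectively under these conditions, with little risk that the procedure itself created the difference.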